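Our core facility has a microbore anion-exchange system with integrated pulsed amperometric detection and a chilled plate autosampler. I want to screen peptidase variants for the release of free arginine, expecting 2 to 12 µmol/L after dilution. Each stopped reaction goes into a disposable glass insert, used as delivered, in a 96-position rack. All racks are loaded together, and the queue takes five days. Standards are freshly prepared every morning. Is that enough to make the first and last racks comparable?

No. Daily standards track the electrode's declining response, but they have not spent five days in an insert. Unwashed glass inserts behave like unwashed vials, giving a peak that overlaps the barely retained arginine and increases with contact time. Narrower tubing and a different autosampler do not remove it. Weak variants late in the queue could therefore look better than they are, even though most people would expect glass to cause losses.

Before screening, load inserts with pure water and inject separate ones immediately, midway and on day five, all held at the autosampler temperature. Do the same with polypropylene. Translate the signal at arginine's position into a concentration, b. A sample at true concentration C reads about 100 × b/C percent high, so you need C above 20b for an error under 5%.

Several cold days may contribute a µmol/L or two, though data are sparse and your inserts could differ. That would compromise your entire range. Use polypropylene for reactions, standards and blanks alike. A slight, steady negative signal from it is normal.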